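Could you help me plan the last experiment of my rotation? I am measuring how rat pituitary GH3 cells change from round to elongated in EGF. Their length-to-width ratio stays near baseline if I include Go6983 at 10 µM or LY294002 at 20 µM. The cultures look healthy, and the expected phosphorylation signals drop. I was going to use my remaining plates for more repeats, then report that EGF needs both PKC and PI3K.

Spend those plates on different perturbations. GH3 cells have L-type calcium channels, which both drugs reportedly affect. Repeats and blots cannot distinguish that single explanation from two kinase requirements.

Prioritise unrelated inhibitors: a PKC pseudosubstrate, and wortmannin at up to 1 µM, replenished regularly. Verify kinase suppression through to imaging. Alongside them, titrate nifedipine and diltiazem individually against EGF, and see whether PMA alone elongates cells.

Claim a kinase only if both its inhibitors prevent elongation. Elongation despite verified suppression suggests your first drug acted elsewhere. Even if both channel blockers work, keep that explanation provisional until you have knockdown and calcium measurements.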